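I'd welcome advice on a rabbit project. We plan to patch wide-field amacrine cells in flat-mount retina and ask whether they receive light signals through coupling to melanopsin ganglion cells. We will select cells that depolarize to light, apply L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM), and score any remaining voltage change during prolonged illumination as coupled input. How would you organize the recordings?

Your scoring rule counts every remaining voltage change, whatever its direction. In mouse R-type ganglion cells, which also look like ON cells, that mixture lets some OFF signal through as a steady hyperpolarization. Reports vary by lab, and this isn't established for rabbit amacrines, so begin with a pilot.

Take responses before drugs, with L-AP4, and with the full mixture. Deliver 15-second steps spanning roughly 11 to 13.5 log photons/cm²/s. Subtract baseline from the trace's lower envelope over the closing five seconds, and inspect the period after offset. Melanopsin-like input should depolarize slowly and strengthen with intensity, whereas leftover OFF input hyperpolarizes by about the same amount throughout the range.

Retest after ten minutes. Flat traces from healthy cells mean that your mixture and that delay suffice for the cell type. Where a response lingers, add the GluK1 blocker ACET at 1 μM, with time-matched cells in the original mixture to control for rundown and slow wash-in. If ACET removes a component, include it routinely. Take any slow depolarization that survives forward to your coupling tests.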